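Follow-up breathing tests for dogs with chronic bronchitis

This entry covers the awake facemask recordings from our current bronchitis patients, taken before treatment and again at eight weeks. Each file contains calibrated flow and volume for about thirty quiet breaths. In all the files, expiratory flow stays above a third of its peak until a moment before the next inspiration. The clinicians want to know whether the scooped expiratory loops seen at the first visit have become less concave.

Use the ordinary flow-volume analysis. Loops can mislead when a dog empties early and then exhales very slowly for most of expiration, as can happen in severe bronchial collapse. That phase moves little air and has to be measured against time. These dogs maintain substantial flow to the end, so the loop has no such phase to conceal.

1. Check the zero-flow baseline and compare inspired with expired volume, because drift and mask leaks distort loop shape.
2. Choose five to ten steady breaths per visit, so that sighs and movement do not drive the result.
3. Plot flow against volume, since this displays the scooping that the clinicians asked about.
4. Divide peak expiratory flow by the flow when half the tidal volume has been exhaled. A deeper scoop generally raises this ratio by lowering mid-volume flow.
5. Report each dog's median at both visits, with the loops alongside. A lower ratio with a straighter descending limb supports reduced concavity, provided the change exceeds that dog's breath-to-breath variation.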